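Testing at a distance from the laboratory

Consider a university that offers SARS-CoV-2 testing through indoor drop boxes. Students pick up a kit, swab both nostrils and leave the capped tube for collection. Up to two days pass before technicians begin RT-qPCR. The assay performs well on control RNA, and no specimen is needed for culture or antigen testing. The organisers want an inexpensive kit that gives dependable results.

The key decision is when the specimen meets proteinase K. Nasal secretions carry RNases, so digestion that begins in the laboratory leaves RNA unprotected in the drop box. It also obliges a technician to open untreated specimens.

Supplying the enzyme in the kit addresses both problems. Although dilute enzymes are often assumed to spoil, proteinase K remains active in unbuffered water, allowing a shelf life of roughly two weeks at room temperature. Additives are unnecessary and may shorten its life.

To prepare a tube, bring 20 µL of 20 mg/mL stock to 1 mL with nuclease-free water. The student places the swab directly in this liquid. Within three days, the laboratory incubates the unopened tube for 30 minutes at 37°C and 30 minutes at 75°C, then purifies the RNA. Infectious handling applies until that heating has been validated.

Support for these storage times is preliminary, and any sensitivity advantage over later addition is unmeasured. A new service should verify performance with paired patient swabs, including its oldest kits and warmest drop box.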